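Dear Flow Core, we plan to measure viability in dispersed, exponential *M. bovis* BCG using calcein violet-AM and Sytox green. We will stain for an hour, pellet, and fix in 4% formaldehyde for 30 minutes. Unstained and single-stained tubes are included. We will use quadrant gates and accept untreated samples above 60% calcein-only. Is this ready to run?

Spillover is the usual concern, but your single stains will let us correct that.

I'm more interested in the generous allowance for loss after a killing step. Plentiful or enclosed labels often come through such steps. Strong fluorescent reporters can remain visible even in formalin-fixed, wax-embedded tissue, probably because only some of the protein need survive. If your calcein also persists, your cutoff would admit poor controls.

Exponential *M. tuberculosis* handled this way gives roughly 90–95% calcein-only and 0–5% Sytox-only, whereas 60–70% resembles an old culture turning double-positive. I suspect BCG is similar, but please run a pilot. Replace the quadrants with polygons, taking the Sytox edge around all of the dual-stained live cluster. Check that mixtures with 0, 25, 50, 75 and 100% heat-killed cells return those proportions, then set your cutoff from the untreated result.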